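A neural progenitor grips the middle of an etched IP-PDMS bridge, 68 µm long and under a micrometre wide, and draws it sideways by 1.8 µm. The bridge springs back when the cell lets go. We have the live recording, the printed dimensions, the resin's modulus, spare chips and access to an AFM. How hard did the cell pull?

The image records δ = F/k, where k is the stiffness while the cell pulls, and therefore in liquid. Wetting can lower k roughly sixfold, with little added effect from 37°C or two days of incubation. An air value would inflate F by that same factor.

Nor can we substitute k = 192EI/L³, which assumes an untensioned beam. Wet bridges can be three to eight times stiffer than prestress-free formulas or simulations predict, perhaps through shrinkage tension, although that is untested. Large-deflection multipliers from those models share the assumption and should be omitted too.

We therefore derive k from a submerged AFM measurement, pushing at midspan across the thin width. A cantilever of stiffness k_c, tilted by θ, has vertical stiffness k_v = k_c/cos²θ. Reaching load P on rigid substrate takes travel P/k_v. On the bridge, both springs yield, so it takes P/k_v + P/k. The ratio of rigid slope to bridge slope is thus S = 1 + k_v/k, giving

k = k_c/[(S − 1)cos²θ].

Multiply by 1.8 µm to obtain the force, provided the measured curve stays straight that far. Otherwise, read force from the curve.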